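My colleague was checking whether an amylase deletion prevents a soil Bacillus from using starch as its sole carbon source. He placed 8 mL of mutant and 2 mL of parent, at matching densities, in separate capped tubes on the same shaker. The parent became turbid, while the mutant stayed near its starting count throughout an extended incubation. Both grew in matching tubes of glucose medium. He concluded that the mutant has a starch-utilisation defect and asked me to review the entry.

His conclusion is sound. The four-to-one volumes would deserve attention if the cultures were mixed or joined through a membrane. Mutants would then form 8/(8 + 2), or 80%, of a population living on sugar released by the parent. Such a burden can stop both strains growing, and reversing the volumes can restore growth. That outcome is not consistent across organisms and laboratories, so anyone connecting these cultures should check it over a range of ratios and starch levels, waiting for each to plateau.

Here, each strain had its own tube. No sugar could pass between them, and the parent's liquid contained no mutants at all. Pooling the volumes into a single fraction would describe nothing in this experiment.

The usual monoculture reading therefore applies. Growth of the parent shows that the starch medium works. Growth of the mutant on glucose, at the same volume, shows that its inoculum was viable and the tube conditions adequate. Its failure on starch points to the defect he describes, and I would approve the entry as written.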